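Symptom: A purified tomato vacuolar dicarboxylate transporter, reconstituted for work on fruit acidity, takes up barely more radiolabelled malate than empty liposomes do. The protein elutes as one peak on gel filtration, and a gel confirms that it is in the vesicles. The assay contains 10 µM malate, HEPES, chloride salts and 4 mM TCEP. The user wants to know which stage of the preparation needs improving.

The usual first move is to purify a fresh batch or change the lipids. Neither will help if the assay buffer is blocking the protein. TCEP is a tricarboxylate, and despite its size it may offer a malate site the pair of acidic groups that the site recognises. Several millimolar can make a working transporter look dead.

Retest the batch you already have:

1. Wash it into TCEP-free buffer and divide it four ways.
2. Assay with no reductant, 0.5 mM TCEP, 4 mM TCEP and 4 mM β-mercaptoethanol, each against empty liposomes.
3. Keep final pH, sodium and potassium equal, since TCEP hydrochloride acidifies solutions.

If uptake fails only in high TCEP, drop the reductant or use a condition that preserves the full initial rate. Tolerance is not established across transporters, so even 0.5 mM needs this check. If all four fail, look for other ingredients with two or more acidic groups, and then revisit the driving force and reconstitution.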